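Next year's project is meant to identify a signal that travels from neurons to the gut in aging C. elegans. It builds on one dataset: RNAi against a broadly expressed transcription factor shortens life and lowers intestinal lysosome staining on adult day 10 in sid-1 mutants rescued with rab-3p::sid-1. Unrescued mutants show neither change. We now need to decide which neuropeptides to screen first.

The screen assumes that a signal exists, so work back to where that inference comes from. A gut response implies communication only if the knockdown happened elsewhere. The knockdown follows SID-1, which follows rab-3 activity throughout the experiment. That promoter can turn on in the intestine from about adult day 5, and a rab-3p::sid-1 strain can respond to intestinal RNAi. By day 10, the gut may simply have lost its own transcription factor. Unrescued mutants would be unaffected under either explanation.

Two tests should therefore precede any ranking of peptides. First, measure silencing of an intestinal fluorescent reporter in this strain on days 1, 5 and 10, and later if possible. Include unrescued and RNAi-competent worms, plus age-matched nonfluorescent animals for background. This matters because the evidence covers few constructs and onset may vary.

Second, knock down the factor using nhx-2p::rde-1 rescue and repeat both measurements. Matching effects mean that no neuronal signal is needed to explain your data, although one may exist. Start the screen if silencing stays neuronal, or if verified intestinal knockdown reproduces neither phenotype.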